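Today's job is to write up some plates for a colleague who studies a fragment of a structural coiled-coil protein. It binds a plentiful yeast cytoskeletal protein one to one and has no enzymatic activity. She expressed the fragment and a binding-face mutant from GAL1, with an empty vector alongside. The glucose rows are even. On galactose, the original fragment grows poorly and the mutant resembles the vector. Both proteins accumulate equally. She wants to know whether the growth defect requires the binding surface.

Spot patterns arise from how much protein cells make and how much harm each molecule does. A potent enzyme acts repeatedly, so leak on glucose can inhibit growth, and an induced mutant's residual activity can erase the difference on galactose. In that case I would look for the answer on glucose. This fragment occupies just one partner per molecule, so a trace leaves nearly all of that abundant partner free. I can keep glucose as the loading control and read galactose normally. The defect requires the intact binding surface.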